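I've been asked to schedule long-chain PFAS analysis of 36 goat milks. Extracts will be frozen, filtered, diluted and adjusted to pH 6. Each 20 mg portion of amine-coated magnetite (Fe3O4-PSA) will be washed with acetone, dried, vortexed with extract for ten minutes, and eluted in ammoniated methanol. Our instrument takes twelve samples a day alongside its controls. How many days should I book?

A liquid gets poured away here, and that could affect the number of vials. Cleaning makes a result read low when some of the target leaves with the dirt. Plain acetone can take long-chain PFAS off these particles in 30 seconds, without base. If it touched loaded particles, it would be the fraction to analyse, and the ammoniated methanol would probably contain only leftovers.

But the target has to be there to be lost. In this sequence, the acetone is gone before the particles meet any milk extract, so it can't carry off anything from the sample. The first solvent to touch the loaded particles is the one we keep.

I'll discard the acetone as planned and submit one eluate per milk. That makes 36 samples, so I'll book three days.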